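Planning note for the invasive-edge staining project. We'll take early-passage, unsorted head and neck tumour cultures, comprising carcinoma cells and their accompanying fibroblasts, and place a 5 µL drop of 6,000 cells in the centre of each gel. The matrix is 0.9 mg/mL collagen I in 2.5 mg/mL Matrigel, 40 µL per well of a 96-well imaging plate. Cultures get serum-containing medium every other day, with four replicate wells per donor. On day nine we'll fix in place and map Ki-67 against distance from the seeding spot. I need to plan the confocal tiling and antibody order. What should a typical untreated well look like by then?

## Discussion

Where do the cells go after the drop lands? They should settle in a small, dense patch. The usual picture is a core that stays put while cells invade outwards. Could the drop spread or drift? A little, but the meniscus should favour the centre. Could the cells starve? That seems unlikely with so few cells and regular feeding.

What else is in the drop? These cultures are unsorted, so they include fibroblasts. Serum encourages them to grow and contract. They grip collagen and pull on it, and nine days gives them plenty of time.

Can the gel resist? I doubt it. Collagen at 0.9 mg/mL is soft, and this much Matrigel adds little strength. The collagen fibres can also carry tension well beyond the patch. Attachment to the well helps, but nothing described secures it. I would expect matrix to be drawn towards the cells, then perhaps to thin, tear or peel away. Carcinoma cells would ride inwards with it.

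What does that do to the map? Distance from the seeding spot would mix migration with movement of the gel itself. Loose masses could also be lost during washing, leaving mainly the least contractile cultures to be scored. Replicate wells would not correct that.

My expectation for a typical untreated well is a compact, thick mass of cells and gathered matrix, possibly displaced, with some strands around it. A broad, flat invasion front seems less likely. I am fairly confident of contraction, but less sure of detachment, which will vary with each donor's fibroblast content.

I would follow a few wells in brightfield to day nine before committing to tiling, expecting to need a small area with deep stacks. Order pan-cytokeratin alongside Ki-67, so that dividing fibroblasts are not scored as a carcinoma edge.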